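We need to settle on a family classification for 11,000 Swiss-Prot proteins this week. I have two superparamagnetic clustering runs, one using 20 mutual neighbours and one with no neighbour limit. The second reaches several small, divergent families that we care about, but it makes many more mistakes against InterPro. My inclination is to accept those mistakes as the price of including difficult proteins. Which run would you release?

You may not have to pay that price. Removing the limit rewires your established families, and most extra mistakes can arise there even though the difficult proteins mostly land correctly. Support for that split is thin, so verify it by scoring proteins common to both runs apart from those unique to each.

I would release a third version. Start at K=2, lock every cluster that melts without splitting, and replace it with its most central member. Cluster those members with the leftovers at 6, 20, 64 and finally all neighbours, locking and replacing each time. Stop when new placements become unacceptable.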